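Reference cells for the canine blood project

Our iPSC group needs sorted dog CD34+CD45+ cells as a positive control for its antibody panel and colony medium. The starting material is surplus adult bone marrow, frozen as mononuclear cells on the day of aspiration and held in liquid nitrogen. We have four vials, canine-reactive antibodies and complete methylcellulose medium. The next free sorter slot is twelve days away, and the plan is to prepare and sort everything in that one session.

Keep the booking and use the standard thaw and sort. Harvest day is critical when these cells are made from attached dog iPSC embryoid bodies, where they appear around days 6–7 and can disappear by day 9. These vials contain marrow whose progenitors are already present and do not differentiate in storage. No time course or staggered preparation is needed.

1. Leave the vials in liquid nitrogen until the morning of the sort, because culturing the cells beforehand would alter the population.
2. Thaw quickly at 37 °C and dilute dropwise with warm medium containing serum. Gradual dilution limits osmotic injury.
3. Spin at about 300 × g for ten minutes and resuspend gently to remove the cryoprotectant. Add DNase I if clumps form, since DNA from dead cells traps live ones.
4. Count viable cells. Progenitors are a small minority of marrow, so thaw another vial if the count is low.
5. Stain for CD34 and CD45 in the cold and dark, then wash and add a viability dye. Include single-stain and fluorescence-minus-one controls so that compensation and gates can be set reliably.
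6. Filter the suspension to protect the nozzle. Sort live, single CD34+ cells with low side scatter and dim CD45, since bright CD45 mainly marks mature leukocytes.
7. Reanalyse a small portion to confirm purity, then plate the rest promptly in methylcellulose at two densities. This improves the chance of obtaining countable dishes.
8. Score colonies after about 14 days, and record the donor and reagent lots so that later batches can be compared.

Label these cells as adult marrow progenitors. They show whether the reagents work, but their colony types need not match those of the primitive-like progenitors obtained from iPSCs.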